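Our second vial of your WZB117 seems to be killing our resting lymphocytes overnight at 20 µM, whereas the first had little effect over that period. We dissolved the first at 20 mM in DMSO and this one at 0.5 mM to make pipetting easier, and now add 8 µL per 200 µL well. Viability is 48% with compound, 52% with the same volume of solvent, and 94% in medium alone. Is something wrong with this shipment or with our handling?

The DMSO is almost certainly responsible, since solvent alone gives nearly the same viability as compound (52% versus 48%). Adding 8 µL per 200 µL gives about 4% DMSO, compared with 0.1% from your original stock. Nothing here suggests a faulty shipment.

1. Prepare a 20 mM stock from any remaining powder. If it is all dissolved, you'll need fresh material, because 0.5 mM delivers only 0.5 µM at 0.1% DMSO.
2. For easy pipetting, dilute 2 µL of 20 mM stock into 998 µL of warm medium just before use. Add 100 µL to 100 µL of cells for 20 µM.
3. Repeat overnight alongside 0.1% DMSO and medium alone. Expect viability near 94% throughout. If only the compound wells die, send us those results and the lot number.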